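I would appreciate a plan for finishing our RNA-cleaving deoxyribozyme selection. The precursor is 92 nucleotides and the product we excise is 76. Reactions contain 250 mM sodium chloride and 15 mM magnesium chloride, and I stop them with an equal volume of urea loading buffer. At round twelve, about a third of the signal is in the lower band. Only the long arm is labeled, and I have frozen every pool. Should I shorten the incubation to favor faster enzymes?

Hold off on shortening it. Your loaded samples still contain 125 mM sodium and 7.5 mM magnesium, enough for some guanine-rich strands to fold in urea. An intact, folded 92-mer could run where you expect the 76-mer. Because folding takes only minutes and can happen after you stop the reaction, shorter incubations could favor these strands over real enzymes.

Start by finding out what you have.

1. Elute the lower band and remove the elution salt. Heat it and load it immediately beside 92- and 76-nucleotide markers. Signal at 92 comes from strands that never broke.
2. Add a different label to the short arm. Cleavage will release a 16-nucleotide piece bearing that label, so stop the gel early enough to retain it. Folding keeps both labels in the lower band.
3. Prepare the pool with a deoxynucleotide at the cleavage site and process it exactly as you have been. Any lower band that remains is not due to RNA cleavage.

Whatever the outcome, use this workup from now on.

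1. Stop the reaction with two moles of EDTA per mole of magnesium. For 100 microliters, that is 6 microliters of 0.5 M EDTA.
2. Ethanol-precipitate, then wash with 70% ethanol to clear the salt that chelation leaves behind.
3. Dissolve the pellet in 7 M urea loading buffer with EDTA and no other added salt.
4. Finish pre-running the gel and flushing the wells. Only then heat the sample at 90 °C for five minutes, and transfer it straight into the well. Guard this step most closely, because cooling lets any remaining salt restore the folds.

If the band is mostly cleaved DNA, go ahead and reduce the incubation time. If it is mostly intact, thaw a pool from well before the band appeared and reselect, since later pools may have lost their catalysts. There is too little evidence to give odds on either outcome, and sequencing won't settle it, because true catalysts can also contain guanine runs.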